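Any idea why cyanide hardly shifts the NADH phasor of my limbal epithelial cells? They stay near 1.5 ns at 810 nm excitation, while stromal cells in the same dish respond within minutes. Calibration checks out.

Most likely you are mainly seeing keratin. NADH is excited poorly at 810 nm, while keratin still fluoresces, has a lifetime around 1.5 ns and ignores cyanide. Limbal epithelial cells are rich in it and stromal cells are not. The stromal response also shows that your cyanide works.

These are the causes I'd consider, in order:

1. Keratin is swamping the NADH. Move to 720 to 750 nm and collect at about 440 to 480 nm. This reduces the keratin share, though it won't eliminate it, so treat any bound fraction as apparent.

2. Flavins or lipofuscin are entering the channel. This is likelier if your filter passes light beyond 500 nm or the cells contain bright granules. Narrow the band and mask the granules.

3. The cells respire very little. Cyanide would then have little effect, although glycolytic cells should usually show a shorter lifetime. Try 0.5 to 1 µM FCCP in a separate dish, which should lower NADH intensity and lengthen the lifetime if the mitochondria are functional.

The quickest test is to image the same field at 740 and 810 nm, before and five to ten minutes after 2 to 4 mM fresh, buffered cyanide, keeping stromal cells in view. If keratin is responsible, 740 nm should give a shorter baseline lifetime and reveal punctate mitochondria that brighten and move towards free NADH at 0.4 ns, while the 810 nm signal stays diffuse or filamentous and barely moves. Keep power constant across each before and after pair, because subtracting the intensity images then maps the responsive pool.

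If you are stuck with 810 nm, mitochondrial masking may help a little, but it can't reliably remove keratin because the filaments overlap the mitochondria. Report the changes, but don't convert phasor position into a bound fraction, since keratin will masquerade as bound NADH. If neither drug does anything even at 740 nm, measure oxygen consumption and lactate in a pure epithelial culture before concluding that the cells are glycolytic.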